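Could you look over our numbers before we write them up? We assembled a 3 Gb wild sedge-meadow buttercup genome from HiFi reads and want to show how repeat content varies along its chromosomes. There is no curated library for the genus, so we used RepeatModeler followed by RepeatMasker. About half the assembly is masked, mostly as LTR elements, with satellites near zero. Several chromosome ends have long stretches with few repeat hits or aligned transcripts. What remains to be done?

Those empty chromosome ends, together with almost no satellites, catch my eye. Long reads can assemble arrays exceeding 100 kb, which your tools can overlook because they concentrate on dispersed elements and short units. Your least repetitive regions may really be among the most repetitive. Self dot plots will tell you quickly.

Make a copy of the whole assembly with interspersed hits turned into Ns. Run Tandem Repeats Finder on its scaffolds in parallel, starting with `2 7 7 80 10 50 500 -d -h -l 10`. Repeat one chromosome with 2000 replacing 500, and adopt that if it finds appreciably more.

Subtract one from each start coordinate to make BED intervals, then merge them with your RepeatMasker intervals. Divide the covered bases by assembly length for the new total, showing the tandem addition separately. The gain could be large, but only this run can establish it. Softmask the original with those same intervals before predicting genes.

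In your figure, draw tandem and interspersed density as separate tracks. Also run HiTE and present the LTR share as a range, since matching interspersed totals would not validate the classification.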